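Dear student,

A coverslip heavily seeded with the gum bacterium Porphyromonas gingivalis can come out of its rinse nearly clean. Start with a tenth as many cells or fewer, and three days later you can have a well-attached biofilm. The effect remains unexplained.

People who grow miniature blood vessels meet something similar. A one-third share of medium taken from tumour cells gives the tumour-like network they want, but a half share, probably by overstimulating it, makes flow unreliable. The biology differs, yet in both cases generosity defeats assembly, and the vessels show how close success can lie to failure.

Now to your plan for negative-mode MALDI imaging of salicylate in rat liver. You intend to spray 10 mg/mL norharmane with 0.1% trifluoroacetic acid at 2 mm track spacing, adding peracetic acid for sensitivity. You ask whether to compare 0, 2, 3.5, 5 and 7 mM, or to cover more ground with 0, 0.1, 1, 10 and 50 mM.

You are deciding how finely to sample an ingredient that is present while something assembles. If help turns to harm over a short interval, long strides can carry you across all the good settings. Your oxidant is like the inoculum or tumour medium, and your crystals are what must assemble properly.

Neither example could tell you the dose. The evidence for this spray, which is still modest, favours a narrow region around 5 mM, where you can hope for about twice the signal. One millimolar offers little, and ten leaves you worse off than omitting it. Crystals are smallest and most even at the good dose, which probably explains part of the gain. Your broader series would persuade you that there was nothing to find.

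So take the first series. Dry three equal droplets of 1 mM salicylate on untreated liver for each condition, spray, and express the mean at m/z 137.02 relative to plain matrix. Then put the sections under a polarizing microscope, judging the crystals over tissue and ignoring those on bare glass. Choose a fine, uniform coating whose advantage is larger than your replicate scatter, and if you cannot separate two doses, use the smaller.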